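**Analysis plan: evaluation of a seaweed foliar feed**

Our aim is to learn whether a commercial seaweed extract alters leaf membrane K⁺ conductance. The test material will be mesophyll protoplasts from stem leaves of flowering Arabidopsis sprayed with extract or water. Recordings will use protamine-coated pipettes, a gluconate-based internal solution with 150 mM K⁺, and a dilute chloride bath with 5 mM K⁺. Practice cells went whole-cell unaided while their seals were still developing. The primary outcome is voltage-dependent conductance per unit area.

**Holding conditions.** Both groups will be held at a command of 0 mV, set before the pipette meets the membrane. The customary −60 to −80 mV is risky for Arabidopsis leaf protoplasts that open without a gigaseal, because inward current often builds until the cell dies. Such drift could also be mistaken for an effect of the spray.

We will wait at zero for the current to subside and become steady, allowing about ten minutes. Cells with mounting inward current will be flagged as failing. Small test steps will establish input resistance and access, since low current at zero says little about the seal. Every sweep will be followed by 20–30 seconds at 0 mV.

**Acquisition.** One-second pulses will descend from +120 to −160 mV in 20 mV decrements. The negative pulses are short enough to be tolerated. A 30 ms ramp from +70 to −70 mV will follow each. We will apply no leak subtraction, because much of the AKT2-like conductance is open at the hold.

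**Estimation.** Slopes of ramps confirmed to be linear will be divided by membrane area and fitted, cell by cell, to

G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]).

Here z is gating charge, V½ is the activation midpoint, and V is the step voltage after our junction correction, expected to be around −23 mV. The outcome is the plateau minus the background, G_max − G_b, averaged by plant and compared between treatments.

**Selectivity.** We will read reversal from the ramp intersection and look for a positive shift in higher bath K⁺. Reversal well above the K⁺ equilibrium potential will be reported as mixed permeability.

**Uncertainty.** The holding strategy derives from one group's observations and may not transfer to stem leaves. Pilot cells will be checked for drift and survival at zero and at any more negative hold we consider.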